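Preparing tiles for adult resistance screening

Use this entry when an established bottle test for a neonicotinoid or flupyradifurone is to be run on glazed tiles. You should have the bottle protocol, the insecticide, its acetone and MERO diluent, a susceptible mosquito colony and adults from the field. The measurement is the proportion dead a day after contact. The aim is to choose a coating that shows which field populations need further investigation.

Most people copy the bottle dose per square metre, which can make susceptible mosquitoes look resistant. Plain acetone recipes transfer reasonably well, but MERO-dependent insecticides may need roughly 10–200 times more on tiles.

1. Establish the MERO concentration before anything else, beginning at 2000 ppm with adjuvant-only tolerance controls. Clothianidin responds much more strongly to this choice on tiles than in bottles.
2. Run the colony from 500 down to about 0.006 mg/m² in fivefold dilutions, since existing evidence is too sparse to predict the lethal range. Surface dose equals mg/ml × ml applied ÷ m².
3. Add intermediate doses and verify almost total mortality across separately coated batches, as these compounds are inconsistent.
4. Take double the LC99.9 as a working discriminating dose. Lock the MERO level, volume and timings, because each affects delivery.
5. Screen field adults alongside the colony and bottles. If colony adults survive, suspect the assay and try topical application, which bypasses the surface.
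6. Confirm resistance with standard assays, because tile doses remain unvalidated.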